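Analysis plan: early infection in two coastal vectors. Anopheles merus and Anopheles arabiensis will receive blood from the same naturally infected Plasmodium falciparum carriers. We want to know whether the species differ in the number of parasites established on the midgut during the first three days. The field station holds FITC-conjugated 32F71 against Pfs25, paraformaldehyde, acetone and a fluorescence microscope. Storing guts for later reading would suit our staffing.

Guts will be read fresh. Storage in paraformaldehyde could abolish 32F71 binding, making both species appear resistant while uninfected controls looked entirely normal. The evidence is limited and concerns ookinetes, but we will not presume that fixed oocysts stain.

1. Before the comparison, we will divide known infected guts between unfixed and fixed staining, with uninfected guts showing background. Storage will be reconsidered only if fixation preserves the counts.
2. At 56–62 hours, we will incubate intact, unfixed guts with antibody in PBS. Pfs25 is on the surface, so no detergent is needed. Titration will start with 30 minutes at room temperature, a provisional time taken from homogenate staining.
3. We will wash, mount in a consistent orientation and promptly count round, green-rimmed bodies on the basal surface, within containment.
4. We will compare prevalence and counts between species within each donor's feed.
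5. Reserved mosquitoes will provide day 10 oocyst counts. Plentiful oocysts after blank early guts will be classed as failed detection. Lower late counts may reflect oocyst death.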